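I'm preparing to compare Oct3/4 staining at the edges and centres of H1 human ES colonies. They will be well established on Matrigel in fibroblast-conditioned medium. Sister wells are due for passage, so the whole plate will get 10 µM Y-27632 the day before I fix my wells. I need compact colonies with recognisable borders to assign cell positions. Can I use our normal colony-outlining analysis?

Yes, use your normal analysis. What settles it is that your colonies are already established on Matrigel, where 10 µM Y-27632 does not visibly loosen their contacts. You will still have edges and centres to compare.

The occasion to expect scattered growth is when dissociated cells are plated thinly on untreated polystyrene, in conditioned medium, with the inhibitor kept in continuously. There they attach and renew themselves largely as single cells, leaving little for a colony-outlining program to work with. You share the medium and the drug with that arrangement, but you are neither using bare plastic nor reseeding the wells you will image. Colonies on Matrigel do loosen at 20 µM, which is twice your planned dose.

Feed the plate at 10 µM as intended, and record the treatment in your methods. Fix the next day, stain for Oct3/4 with a nuclear counterstain, and image whole colonies using constant exposure settings. Then outline each colony and compare nuclear intensity by distance from its border.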